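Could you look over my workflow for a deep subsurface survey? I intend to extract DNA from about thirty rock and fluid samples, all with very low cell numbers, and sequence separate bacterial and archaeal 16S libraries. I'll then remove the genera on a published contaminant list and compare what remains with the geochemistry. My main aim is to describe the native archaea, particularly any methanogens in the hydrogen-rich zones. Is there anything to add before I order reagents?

Add blanks to the archaeal libraries. In surveys like yours, extraction blanks yield archaeal reads, methanogens among them. Your filter will keep any unlisted genus whether it came from the rock or not, and agreement with the hydrogen data won't establish its source.

Order enough of each reagent lot to cover the samples, a few extraction blanks and a few no-template reactions. Amplify these controls with the very archaeal primers you use on the samples, as well as with the bacterial pair. Submit them all, including those with no visible product.

I would also collect field blanks and drilling fluid, though I wouldn't promise that they will make every archaeon easy to place.

When the reads arrive, hold off filtering until you have compared each exact variant's counts in samples and controls. Describe a variant as probably native if it appears repeatedly in samples and never in field or laboratory controls. Where blanks carry it at a similar level, or matching controls are missing, report its origin as undetermined, even in your most hydrogen-rich zone.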